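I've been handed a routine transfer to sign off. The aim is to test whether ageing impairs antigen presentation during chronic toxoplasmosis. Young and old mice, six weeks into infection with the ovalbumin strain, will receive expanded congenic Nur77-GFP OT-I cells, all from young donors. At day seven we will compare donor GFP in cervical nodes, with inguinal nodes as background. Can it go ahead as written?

People will ask about ageing of the responding T cells, but every donor is young.

I'm more bothered that we would be grading a response on a scale whose ends nobody has checked in this setting. If a full response and no response give the same reading, a partial defect has nowhere to show up, and unlike groups will appear alike.

Our scale is reporter brightness. In this infection, expanded OT-I cells can be just as bright after a week without ovalbumin as with it, and the mechanism is unknown. We could conclude that old mice present antigen normally when they don't. Our supposed zero is doubtful too, because inguinal nodes can show as much antigen-dependent division as cervical ones, even when PCR finds little parasite outside the brain.

I'll send it back with two changes. The cells must get CellTrace Violet after expansion, immediately before transfer, and the endpoint must be the percentage of congenic donors that dilute it fully. Each age also needs its own time-matched parental-strain group, since bystander division might differ with age.

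I'll subtract the parental mean within each age and compare those differences, blocking by experiment. Young mice should show roughly five times as much full dilution with antigen as without. I don't know what old mice will show, but it is their excess over their own parental controls that I'll use to judge how well they stimulate the donors.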